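Can preparing a specimen change the answer it gives? Zebrafish embryos are routinely held still with the anesthetic tricaine. If it is present during mild heating, a reporter for the heat shock gene hspb11 fails to respond, probably because the response depends on the muscle activity that warming provokes.

In plants, the dye MitoTracker Red can make mitochondria look longer than genetic markers do, for uncertain reasons. Stained samples agree with each other because they all share the bias. In each case, something applied for the observer's benefit distorts the observation of a living subject.

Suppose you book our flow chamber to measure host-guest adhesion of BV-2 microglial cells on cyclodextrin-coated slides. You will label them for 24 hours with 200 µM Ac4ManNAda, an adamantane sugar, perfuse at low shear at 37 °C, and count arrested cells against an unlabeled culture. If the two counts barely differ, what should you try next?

The natural move is heavier, longer labeling, which also gives the preparation more opportunity to alter live cells. The sugar takes the place of the anesthetic or dye, and adhesion is the behavior at risk. You could optimize your way to stickier cells and report stronger recognition. Unlike tricaine, the sugar cannot be postponed until readout, so its effect must be measured.

For BV-2 this is only a possibility. In RAW 264.7 macrophages, though, 400 µM for 48 hours raises CD11b and pushes CD86 and F-actin to roughly lipopolysaccharide-induced levels, with no cyclodextrin and no nitric oxide response. Adamantane itself is probably active, since its soluble derivatives partly reproduce this and ManNAc does not.

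We recommend trying 48 hours while checking labeling, growth and those markers. Include vehicle, amantadine (up to 800 µM), fivefold ManNAc and dose-matched Ac4ManNAc. A response to amantadine but neither sugar would implicate the tag. Then run one labeled batch over plain, coated and amantadine-preblocked coated slides, and optimize the blockable difference between coated and plain.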